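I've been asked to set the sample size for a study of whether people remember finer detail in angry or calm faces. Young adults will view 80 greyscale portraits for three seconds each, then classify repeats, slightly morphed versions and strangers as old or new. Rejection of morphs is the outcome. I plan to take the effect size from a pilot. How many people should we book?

Before calculating, I notice that the outcome can be earned without the ability we care about. Whenever something incidental adds to a score, the condition with more of it looks better. In brain imaging, smoothing confined by anatomy can win an accuracy contest merely by averaging less, if the score penalises averaging.

Our incidental contributor would be forgetting. If calm faces come to mind less readily, their morphs will collect unearned rejections, and I could power the study for an effect with the wrong sign. With scenes, the choice of index can reverse emotional and neutral rankings. With faces, that's only my suspicion.

Old/new answers merge noticing a change with failing to retrieve the original, so the pilot must offer "similar" too. I'll include strangers of both expressions and calculate P(similar | morph) − P(similar | stranger) per person and expression. Extra "new" answers to calm morphs would support my suspicion. The sample size will come from the spread of within-person differences in the similar-based index and the smallest difference worth detecting.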